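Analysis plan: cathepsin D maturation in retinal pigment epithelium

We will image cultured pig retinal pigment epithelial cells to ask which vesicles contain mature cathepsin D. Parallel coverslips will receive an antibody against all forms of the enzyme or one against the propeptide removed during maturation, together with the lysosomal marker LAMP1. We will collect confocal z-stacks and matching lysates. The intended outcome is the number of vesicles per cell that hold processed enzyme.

**Rationale.** Missing propeptide staining will not by itself identify processed enzyme. In paraformaldehyde-fixed MDA-MB-231 cells, an antiserum against all forms of the phosphatase TRAP stains vesicles that a precursor-loop antiserum misses, even without cleaved TRAP detectable by blot. Whether cathepsin D antibodies do likewise in pig cells is unproven, so we will start by testing our pair.

**Control cells.** The interpretation depends chiefly on finding closely matched cells that show precursor and no detectable processed form on a reducing blot. Inhibitor-treated cultures will qualify only if their blot meets that standard, since adding a protease inhibitor does not guarantee that cleaved protein disappears.

**Staining.** Control and experimental cells will be fixed, permeabilized and stained side by side with each antibody. Acquisition settings will be matched, and saturation will be avoided. A control too dim to judge will count as missing.

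**Measurements.** We will sum each z-stack, outline each cell's cytoplasm, and compute 100 × standard deviation / mean pixel intensity. This coefficient of variation rises as staining becomes more punctate. We will also compute each antibody's three-dimensional Pearson correlation with LAMP1. Vesicles seen only with the all-forms antibody, supported by higher values on these measures, will indicate a mismatch.

**Decision rule.** If the control stains clearly and the mismatch occurs only in cells with processed enzyme, we will provisionally assign those vesicles to processed cathepsin D.

If the control also shows the mismatch, or no qualifying control can be obtained, strong mature bands in the experimental lysates will not rescue the assignment, because a lysate does not reveal which vesicles supplied them. In either case, we will report the outcome as vesicles per cell stained by the all-forms antibody, with the form unassigned.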